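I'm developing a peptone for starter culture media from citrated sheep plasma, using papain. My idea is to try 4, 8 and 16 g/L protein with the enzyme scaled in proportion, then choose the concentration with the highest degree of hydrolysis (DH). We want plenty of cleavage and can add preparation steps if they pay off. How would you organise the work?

Numbers like these normally come from one bottle of plasma diluted several ways, so every point shares any limitation of that starting material. For citrated bovine plasma with Alcalase, the limitation is substantial: even at 5 g/L, DH is roughly a third below what dialysed plasma achieves. Whether sheep plasma and papain behave that way is an open question, so settle it first.

Split one batch. Dialyse one portion in the cold room through 14 kDa cellulose, with fresh changes of distilled water until conductivity drops below 1 µS/cm. Leave the second portion beside it for the same time.

Assay protein in each and work out the dilutions and papain doses separately. Run three digests per preparation at 4 g/L and three at 16 g/L.

Follow DH by free amino groups, for example with OPA, which sidesteps titration artefacts. Each preparation needs its own blank without papain subtracted, as free amino acids escape through the membrane.

If dialysis improves DH, build it into your peptone recipe. If both portions hydrolyse well with no improvement, keep your original plan.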